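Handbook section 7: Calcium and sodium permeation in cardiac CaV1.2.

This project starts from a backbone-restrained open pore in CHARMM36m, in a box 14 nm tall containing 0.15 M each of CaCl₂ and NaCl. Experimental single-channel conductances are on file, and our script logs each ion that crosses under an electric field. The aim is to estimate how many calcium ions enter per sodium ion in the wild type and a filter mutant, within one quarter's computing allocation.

The choice that matters most is voltage. Raising it yields more events, but selectivity of tens to one at 100 mV can become negligible at 200 mV.

1. Prepare the ion model. Scale ions and charged side chains, remove overlapping NBFIX corrections to avoid correcting twice, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Starting from 0.87, tune the scaling factor f against conductance near 100 mV. Validate on unfitted cations or mutants, since f is system dependent.

2. Set the field E using V = fELz, where Lz is box height. With f = 0.87, our box needs 0.0082 V/nm for 100 mV. Recalculate for each construct, because ratios are comparable only at equal effective voltage.

3. Keep mixtures at about 100 mV or below. Sodium is excluded by calcium sitting in the filter, and stronger driving may weaken or bypass that block. Expect a few calcium crossings per microsecond, and allocate tens of microseconds per construct. Tabulate any higher-voltage ratios separately, even if single-salt currents are linear.

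4. Verify the block at every voltage. Compare filter occupancy and sodium conductance with and without calcium, using Nq/(tV) for N crossings in time t and unscaled charge q. An intact wild-type block should cut sodium conductance by hundreds of times.

5. Give raw counts and 95% intervals. With only a few sodium events, the ratio may be off severalfold either way.

6. Cross-check free-energy barriers with the incoming third calcium present, since leaving it out can roughly double the calcium barrier. The estimate exp(ΔΔG‡/RT) neglects the field and other pathways, so it cannot replace counting.

This guidance rests on limited modeling and does not show that real channels fail at 200 mV. Further gains below 100 mV are unconfirmed, so run a lower voltage before claiming them.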